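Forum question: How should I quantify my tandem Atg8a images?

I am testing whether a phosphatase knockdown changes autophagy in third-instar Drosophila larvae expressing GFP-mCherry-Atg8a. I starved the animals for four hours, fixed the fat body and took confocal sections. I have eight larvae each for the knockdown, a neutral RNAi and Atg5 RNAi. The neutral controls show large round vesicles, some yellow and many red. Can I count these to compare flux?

Best answer: Yes, counting suits your experiment.

The place to hesitate with this reporter is the garland nephrocyte. That cell seems to digest it so quickly that large, scorable vesicles are lacking and mCherry is unreliable. There you would measure whole-cell GFP and read dimming as more autophagy, checking the direction with controls because results differ between labs. You dissected fat body, however, and your controls show the distinct vesicles that conventional scoring needs. Go ahead as usual.

1. Confirm that all groups share the same driver, UAS transgene number, temperature and starvation time.
2. Use images taken at identical settings, with neither channel saturated, and have someone hide the genotype labels.
3. Choose cells by a fixed rule and outline them at a comparable depth.
4. Subtract background, set size and intensity thresholds on the controls, and apply those thresholds to every image.
5. Detect mCherry puncta and check each for GFP. Puncta with both colors are autophagosomes or other structures that have not yet acidified. Red-only puncta are scored as autolysosomes, because acid quenches GFP while mCherry persists.
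6. Divide each count by cell area. Also calculate the red-only fraction, which is red-only puncta divided by all mCherry puncta.
7. Average the cells from each larva, then compare genotypes using your eight larvae per group as the replicates.

Look at Atg5 RNAi first. It should have far fewer red-only vesicles than the starved neutral control. If it does not, examine knockdown efficiency and your thresholds before going further.

For the phosphatase, more red-only vesicles would suggest greater flux. A loss of both classes would suggest reduced autophagosome formation, while yellow vesicles building up at the expense of red ones would point to faulty fusion or acidification.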